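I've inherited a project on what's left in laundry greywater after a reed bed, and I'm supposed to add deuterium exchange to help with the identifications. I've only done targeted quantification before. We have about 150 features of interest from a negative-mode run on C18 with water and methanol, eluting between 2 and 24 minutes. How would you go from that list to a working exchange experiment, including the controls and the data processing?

I'd rerun the same method in D2O and CH3OD, then compare masses to count each compound's exchangeable hydrogens.

- First, remove blank peaks, isotopes and adducts from the list, and assign formulas and candidates.
- Allow about 150 mL of each solvent for 15 runs at 0.2 mL/min, including priming. Keep bottles capped, flush with ten column volumes and retain your usual re-equilibration.
- Run a pooled sample in ordinary solvents, then in triplicate in deuterated ones, with high-resolution full scan and MS/MS. Inject 2 to 5 µL.
- Long-chain detergent surfactants in a final methanol hold can elute up to ten minutes earlier in deuterated solvents, near the gradient's end. For all hold peaks, acquire and match from two minutes before the gradient ends to beyond their normal times. Your column may differ, so check an alkylbenzenesulfonate standard in both eluents.
- Bracket the samples with blanks and standards spanning the run. Paracetamol and diclofenac should each gain one deuterium, while dodecyl sulfate should keep its mass.
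- In MZmine or Skyline, search for each original mass plus multiples of 1.0063, including zero, within 5 ppm and, for gradient peaks, about 0.4 min. Confirm pairs by their fragments, and avoid mistaking carbon-13 peaks (1.0034) for exchange.

For singly deprotonated ions, the neutral molecule's count is the number of deuteriums plus one, so unchanged masses are expected for sulfonates and simple fatty acids. Reject candidates that disagree, and confirm important survivors with standards.

If the controls exchange incompletely, look for ordinary water in the lines or needle wash. Process ten features manually before automating, ideally including a surfactant homologue series, whose members should share one count.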